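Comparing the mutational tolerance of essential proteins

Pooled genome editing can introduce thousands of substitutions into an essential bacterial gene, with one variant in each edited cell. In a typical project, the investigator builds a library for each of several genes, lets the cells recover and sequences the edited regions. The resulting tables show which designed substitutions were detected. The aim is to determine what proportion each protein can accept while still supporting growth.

Keep the libraries growing until variant loss has levelled off in all of them, and score them at that common point. Allow about 15 generations beyond recovery at first. Defective variants can remain detectable for days, probably because cells have enzyme to spare, and they clear at a pace peculiar to each gene. Scoring at recovery therefore inflates tolerance unevenly, and several percentage points can reorder similar proteins.

Expand each library overnight and take a baseline sample. Propagate three cultures without exceeding an OD600 of 0.5, carrying over roughly 1,000 edited cells per variant. Each passage contributes log2(final OD/starting OD) generations. Sequence the baseline and generations 5, 10 and 15 to similar depth per variant, and plot the proportion of edits below about ten reads. Once every curve is nearly flat, calculate tolerance as substitutions present divided by substitutions designed, and state how far it has fallen since recovery.

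The suggested duration rests on few genes and conditions, so a rising curve calls for more passages. Because prolonged growth also removes slow but viable mutants, mark steadily declining survivors as impaired or still disappearing.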